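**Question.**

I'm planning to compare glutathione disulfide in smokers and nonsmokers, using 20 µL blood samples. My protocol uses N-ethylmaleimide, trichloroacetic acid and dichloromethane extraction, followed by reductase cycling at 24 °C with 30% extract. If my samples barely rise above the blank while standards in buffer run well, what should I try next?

**Best answer.** That pattern would point to something present only in the processed material. An analyte's companions can mute its response, as when negatively charged seawater surfactants hide positively charged ones from a dye, probably by pairing with them. Your suspect is dichloromethane, which could make real differences between your groups too faint to see.

It cuts the cycling rate about in half, probably because some stays dissolved and inhibits the reductase. Chloroform and ethyl acetate are worse. Switch to three extractions with five volumes of 1-octanol, which leave about 95% and need no evaporation. Discard the top layer, since octanol floats. Process your standards too, and aim for the lowest to run at least three times as fast as the blank.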